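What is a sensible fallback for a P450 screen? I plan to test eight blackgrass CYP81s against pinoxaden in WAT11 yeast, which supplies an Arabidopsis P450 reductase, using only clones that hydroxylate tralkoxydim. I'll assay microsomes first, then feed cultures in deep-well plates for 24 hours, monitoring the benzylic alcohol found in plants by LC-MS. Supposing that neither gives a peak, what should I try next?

Most people would blame poor expression, but clones that hydroxylate tralkoxydim are already making functional enzyme.

I would look at the decision to monitor just one compound, when that compound can itself be metabolized. Its level reflects formation minus removal, so a blank can mean either that nothing was made or that everything moved on. Your compound is a primary alcohol, which has a whole day to pass through the aldehyde to the carboxylic acid. Yeast can reduce the aldehyde back, but the acid is effectively a dead end. Your cultures could therefore appear to confirm the microsomal negatives while actually turning over the herbicide.

With CYP81s and pinoxaden, expect the acid at 24 hours, even from enzymes that show nothing in microsomes. The P450 or yeast dehydrogenases probably carry the oxidation onward, but that hasn't been settled.

So reanalyze the medium first. Calculate from de-esterified pinoxaden, [M+H]+ 317.186, and search for the acid at 347.160, along with the aldehyde at 331.165 and the alcohol at 333.181. The acid peak may be hundreds of times smaller than your hydroxy-tralkoxydim peak. Accept it only if it exceeds the empty-vector background and is confirmed by fragmentation or a standard.

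Then search the microsomal samples for the same three ions, because whole cells can miss activity too, even when they handle an easier substrate. If the two assays disagree, match the doses and measure uptake. Report no detectable activity only when both are negative for all three products.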